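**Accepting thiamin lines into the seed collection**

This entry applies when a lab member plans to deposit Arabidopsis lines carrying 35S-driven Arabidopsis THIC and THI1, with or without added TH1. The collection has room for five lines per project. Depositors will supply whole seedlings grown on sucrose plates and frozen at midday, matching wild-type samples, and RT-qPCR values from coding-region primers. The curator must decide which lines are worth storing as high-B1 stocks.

A quick sort on the supplied values would mark some productive lines as failures. THIC and THI1 totals can resemble wild type despite a greater than tenfold gain in free thiamin. Lowered native expression balancing the transgenes is the leading explanation, ahead of the possibility that the transgenes supply only a small fraction of the RNA.

1. Run transgene-specific RT-qPCR for both genes alongside the totals, because it detects expression that totals conceal. Require a negative wild-type control to establish specificity.

2. Hold all expressing lines, including those with normal totals. A raised TH1 total shows overexpression of that gene only.

3. Quantify thiamin, thiamin monophosphate and thiamin pyrophosphate individually by LC-MS/MS, because expressed transgenes do not always raise yield.

4. Record free thiamin separately from total B1, the molar sum of all three. The total rises about threefold at most, and a loss of pyrophosphate can erase the gain from thiamin.

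5. Store up to five expressing lines with the greatest increases in total B1, since that figure measures nutritional gain.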